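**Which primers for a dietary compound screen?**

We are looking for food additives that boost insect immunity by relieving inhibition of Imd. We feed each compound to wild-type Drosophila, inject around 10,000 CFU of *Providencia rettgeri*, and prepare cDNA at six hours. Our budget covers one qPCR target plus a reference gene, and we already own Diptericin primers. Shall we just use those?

Spend your one target on *Attacin D*, scoring 2^(−ΔΔCt) against infected, vehicle-fed flies. Under your conditions, even genetic loss of an inhibitor can leave Diptericins unchanged while *AttD* rises, so you could discard real hits.

*AttD* also depends solely on Imd in this infection. Other stimuli can bring in Toll, hiding relief of Relish-only repression, so recheck with *Relish* and *spätzle* mutants if you switch.

The evidence is narrow and labs disagree. Before screening, make sure infected *pirk* mutants score as a hit.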